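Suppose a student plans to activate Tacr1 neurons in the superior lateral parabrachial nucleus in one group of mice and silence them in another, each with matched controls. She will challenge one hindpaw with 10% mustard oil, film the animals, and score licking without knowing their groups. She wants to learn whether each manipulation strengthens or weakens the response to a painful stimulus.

**1. When does licking give a misleading answer about these neurons?**

It misleads when bouts are counted with a clip on the hindpaw. Activation and silencing both lower that count, although activated mice shake more and continue licking after the clip is taken away. Whether the shaking reflects extra pain or an effort to shed the clip is unresolved. In that assay, shaking and the minutes after removal must also be scored.

**2. Does that difficulty apply to her experiment?**

No. Her stimulus is mustard oil, and with it licking follows the direction of the response. Activating these neurons raises licking to more than twice the control level, and silencing them lowers it. The two manipulations therefore can't be mistaken for each other.

**3. How should she analyze and interpret her videos?**

She should score licking over the same fixed window in every mouse and compare each group with its own controls. More licking means a stronger response, and less licking in normally moving mice means a weaker one. She should go ahead with licking as her measure.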